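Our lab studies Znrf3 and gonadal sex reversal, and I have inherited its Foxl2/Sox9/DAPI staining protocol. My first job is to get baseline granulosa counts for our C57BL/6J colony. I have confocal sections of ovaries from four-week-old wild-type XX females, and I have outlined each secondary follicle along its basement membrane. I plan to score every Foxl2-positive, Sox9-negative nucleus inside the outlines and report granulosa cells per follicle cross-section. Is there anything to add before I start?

These images arise because granulosa cells carry nuclear Foxl2 and multiply in layers around the oocyte, inside a basement membrane that separates them from theca and stroma.

The same staining overcounts granulosa cells in sex-reversing fetal XY gonads, such as Znrf3 mutants. There, supporting-like cells, normally found near the rete, expand and acquire Foxl2, so the count needs a Pax8 co-stain and remains provisional without single-cell sequencing. Your cells, however, lie inside secondary follicles of normal postnatal ovaries. Their position establishes their identity, so go ahead with the stain you have.

Choose the section through the oocyte nucleolus, so that each follicle is scored once at a comparable level. Set the Foxl2 threshold from a negative control, separate touching nuclei using DAPI, and count the Foxl2-positive, Sox9-negative nuclei within each outline. Check a few automated counts by eye. Record follicle diameter too, because cell number rises as follicles grow. Then average within each mouse, treat mice as your replicates, and report the cells as granulosa cells.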